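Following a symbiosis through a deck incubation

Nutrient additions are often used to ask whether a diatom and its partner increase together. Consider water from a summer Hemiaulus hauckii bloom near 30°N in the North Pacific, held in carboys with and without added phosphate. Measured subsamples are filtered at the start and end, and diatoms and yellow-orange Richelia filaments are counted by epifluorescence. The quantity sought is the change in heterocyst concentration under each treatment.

The two partners require separate preparations. Filters serve for the diatoms, but Richelia from these waters may fluoresce red like its host, and optical interference from the membrane can conceal virtually the entire population.

At each sampling, gently concentrate live chains from every carboy. Count cells on glass, then crush them slightly under the coverslip. With red fluorescence transmitted, identify symbionts by shape: a trichome bearing a terminal heterocyst. Accept absence only after the contents separate. Heterocyst concentration is the filter count of hosts per litre multiplied by that carboy's mean heterocysts per host scored.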